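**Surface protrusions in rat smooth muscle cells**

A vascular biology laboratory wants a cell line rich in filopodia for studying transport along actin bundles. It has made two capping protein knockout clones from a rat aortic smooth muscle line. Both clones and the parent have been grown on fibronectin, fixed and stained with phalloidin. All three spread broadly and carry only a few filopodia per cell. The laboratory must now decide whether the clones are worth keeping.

The clones should be tested on less adhesive surfaces before anyone discards them. Fibroblasts lacking capping protein can fill with stress fibers and focal adhesions on fibronectin, while producing numerous filopodia on glass or poly-L-lysine. Whether smooth muscle cells behave likewise is uncertain, and changing the surface is how to find out.

Plate the parent and both clones sparsely on plain glass, poly-L-lysine and fibronectin. Each surface needs its own parental control because normal cells also respond to substrate. Use one serum concentration throughout, since adsorbed proteins make glass stickier. Once all lines have attached and the parent has finished spreading, fix gently for 20 minutes in warm 4% paraformaldehyde. Stain for actin and vinculin, and project confocal stacks to include raised filopodia.

For each clone and surface, calculate mean knockout filopodia per cell minus the parental mean. An excess confined to the weaker surfaces, with enlarged adhesions on fibronectin, suggests that the coating hid the phenotype. Confirm by live imaging that the projections grow outward, and record which substrate supports them.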